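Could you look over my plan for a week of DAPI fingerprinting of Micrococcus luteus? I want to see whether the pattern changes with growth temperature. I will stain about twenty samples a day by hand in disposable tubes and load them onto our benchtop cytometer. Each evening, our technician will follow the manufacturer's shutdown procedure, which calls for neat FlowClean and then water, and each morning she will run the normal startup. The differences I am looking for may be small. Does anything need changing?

Your plan is sound as written. The cleaner would deserve a second look if it passed between samples through chambers in which cells are stained. On the OC-300 automated sampler, washing that way with neat or 10% FlowClean slightly changes the DAPI fingerprint of live Kocuria rhizophila, even with two water rinses, and a 1% wash is the remedy.

Your cells meet the dye in disposable tubes that never hold cleaner. The FlowClean runs only after the day's last measurement, and its job is to maintain the instrument. Diluting it would mean departing from the maintenance instructions to protect a staining step that it never reaches.

Use a new tube for every sample, and hold cell density, DAPI concentration and staining time constant across the temperatures. Complete the startup and usual bead check each morning, then acquire all samples with the same settings, mixing the temperature groups within each day. In the evening, have your technician run the shutdown with neat FlowClean exactly as the manufacturer directs.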